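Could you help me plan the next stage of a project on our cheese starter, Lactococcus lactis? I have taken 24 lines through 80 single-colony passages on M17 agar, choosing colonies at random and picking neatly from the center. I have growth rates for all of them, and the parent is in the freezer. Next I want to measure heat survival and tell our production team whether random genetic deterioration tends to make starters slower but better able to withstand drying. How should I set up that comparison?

First, restart lines from the parent and pass on a suspension of the entire colony each time. Your center picks repeatedly sampled the region thought to reward surviving starvation. That practice can itself produce slow, stress-hardy lines, exactly the pattern you would be attributing to random deterioration.

Dot each plate before use, and take the isolated colony nearest the dot after a constant incubation time. Gather all of it, out to the rim, into 1 mL of sterile phosphate-buffered saline. Vortex thoroughly, checking dispersal under a microscope because lactococci can form chains. Replate right away at a dilution you have found gives separate colonies. Obtain a viable count per colony, N, now and then, and express changes per generation, using roughly log₂N per passage.

Then assay growth, heat survival and drying survival in the parent and both sets at comparable generations. The positional effect is not established in Lactococcus, so this is also your check. If only the center-picked set becomes slow and hardy, suspect the picking. Base your advice on the mixed set, noting that it still somewhat favors mutants that grow faster within colonies.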